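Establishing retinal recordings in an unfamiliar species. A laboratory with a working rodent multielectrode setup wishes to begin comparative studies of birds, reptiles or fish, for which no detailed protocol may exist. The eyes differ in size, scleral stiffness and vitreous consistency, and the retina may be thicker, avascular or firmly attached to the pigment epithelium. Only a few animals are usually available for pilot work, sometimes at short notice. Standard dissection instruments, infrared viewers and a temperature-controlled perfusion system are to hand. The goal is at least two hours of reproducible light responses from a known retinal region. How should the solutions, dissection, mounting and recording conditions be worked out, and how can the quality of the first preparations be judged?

Start from the recipe for the nearest studied relative, and rehearse on spare eyes, such as chicken or food fish, before using a scarce animal. For birds, use carbogenated Ames' medium at 34 to 37 °C. For reptiles and teleosts, use a published turtle or goldfish Ringer with 10 to 20 mM glucose, near the animal's holding temperature. Match osmolality to plasma where possible, and confirm pH at working temperature, usually 7.4 for birds and 7.4 to 7.8 for ectotherms. Sharks and rays need saline containing urea.

Dark adapt for one to two hours, mark the dorsal pole before enucleation, and dissect under infrared. Open stiff sclera with a blade, behind any ossicles, and remove the vitreous thoroughly, since residue is a common cause of small spikes. Brief hyaluronidase helps if it clings. Cut 3 to 4 mm pieces, sketching their positions and orientation relative to the optic disc or pecten. If the pigment epithelium resists peeling, leave it attached and illuminate through a transparent array. In birds, dissecting in 5 to 10 mM magnesium helps prevent spreading depression, visible as an advancing pale front. Corners tend to trigger it despite the magnesium in chick, and probably in other birds, so replace the notched square of rodent work with a rounded piece from an area that has never folded, even if it is smaller.

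Mount ganglion cells down under a lightly weighted membrane, perfuse at 4 to 6 mL/min, and allow 30 to 45 minutes for recovery. Thick, avascular retinas benefit from perforated arrays, which improve oxygen supply. Keep spare pieces dark and oxygenated, and vary one condition per piece so that each animal provides several comparisons.

Judge quality with the same flash series every 15 minutes. Reasonable targets are clear tissue, ON and OFF responses across most covered electrodes, and counts and latencies stable within about 20 percent for two hours. Spontaneous spikes alone are insufficient, so record the electroretinogram too. A good one with few spikes suggests poor contact, no response suggests photoreceptor damage, and steady decline suggests hypoxia or excessive temperature. If isolated retina repeatedly fails, fall back on an eyecup with a penetrating electrode.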